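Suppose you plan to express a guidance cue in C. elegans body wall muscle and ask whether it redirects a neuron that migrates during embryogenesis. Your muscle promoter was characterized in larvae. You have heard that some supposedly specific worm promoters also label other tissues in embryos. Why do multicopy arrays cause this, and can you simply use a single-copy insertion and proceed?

First image whole embryos carrying a reporter for your exact promoter fragment, at the copy number you will use, from before the neuron sets out until it stops. A second source of cue could steer the neuron, and you would credit the turn to muscle.

The effect you have heard about is real. Existing reporters for the excretory cell promoters pgp-12 and glt-3 are also expressed in other embryonic tissues. Blaming copy number, however, is conjecture. A single-copy insertion might be cleaner, or might still supply enough product elsewhere to matter. Your muscle promoter could also be perfectly specific, which is what the imaging will tell you.

If other cells light up, change to a cleaner driver and image that too. Someone studying the excretory cell could move to the 785 bp T28H11.8 promoter, whereas you would screen other muscle fragments. Alternatively, use mosaic analysis to ask whether redirection follows the presence of the transgene in muscle.

For this project, build the reporter first, and put the cue under a fragment that stays confined to muscle throughout the migration.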